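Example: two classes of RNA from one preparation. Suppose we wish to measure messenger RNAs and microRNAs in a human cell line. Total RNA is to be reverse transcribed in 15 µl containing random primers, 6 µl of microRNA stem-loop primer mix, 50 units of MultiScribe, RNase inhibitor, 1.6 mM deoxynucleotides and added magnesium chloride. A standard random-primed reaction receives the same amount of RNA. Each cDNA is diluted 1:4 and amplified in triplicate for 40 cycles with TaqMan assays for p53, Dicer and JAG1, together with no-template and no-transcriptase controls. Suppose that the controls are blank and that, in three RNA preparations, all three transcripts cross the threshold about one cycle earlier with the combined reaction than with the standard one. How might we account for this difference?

One cycle means roughly twice as much starting template, unless amplification itself has changed, so I first ask what travels from the reverse transcription into the PCR. The 1:4 dilution, followed by a typical five- to tenfold dilution into master mix, reduces everything roughly 20- to 40-fold. That leaves perhaps 0.1 to 0.2 mM extra magnesium and under 0.1 mM nucleotides, both small beside what the mix supplies. The transcriptase and RNase inhibitor are denatured during the hot start, and their glycerol is well diluted.

Could leftover stem-loop primers improve amplification? Gaining one cycle in about 25 requires only some 3% more amplification per cycle, but working TaqMan assays are already near doubling. Dilute hairpins with short overhangs should prime poorly at 60°C, and they are unlikely to help three unrelated assays equally or generate signal from their specific probes. The blank controls also argue against reagent contamination and genomic DNA.

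During reverse transcription, these ingredients are much more influential. At low temperature, the overhangs of about six bases can anneal to messenger RNA and provide extra priming sites. Magnesium affects annealing and enzyme activity, and because nucleotides bind it, both concentrations matter. First-strand synthesis is usually incomplete, so there is room for a twofold gain. Even the volume counts: if the standard reaction is 20 µl, the same RNA in 15 µl gives about 0.4 cycle by concentration alone.

I would attribute the shift to about twice as much target cDNA per aliquot from the combined reaction, through better reverse transcription and any volume difference, with PCR efficiency essentially unchanged. I could not credit the stem-loop primers specifically without omitting them from an otherwise identical reaction. Since all three transcripts shift together, their relative levels are preserved, and the combined method is reasonable provided the samples being compared are all prepared that way.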